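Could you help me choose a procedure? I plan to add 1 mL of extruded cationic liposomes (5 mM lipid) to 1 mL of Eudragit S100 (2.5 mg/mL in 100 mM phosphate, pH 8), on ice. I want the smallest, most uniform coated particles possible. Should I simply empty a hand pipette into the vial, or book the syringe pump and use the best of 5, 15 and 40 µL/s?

People usually worry about S100 precipitating, but your pH 8 buffer keeps it dissolved. I would look instead at how long finished and unfinished particles share the vial. When a treatment reverses charge, feeding particles in gradually creates two populations that attract each other.

Even your fastest pump setting takes 25 seconds. The first vesicles probably turn negative in that time and catch the positive ones still arriving, despite the excess polymer. All three settings could produce similar clusters, and their agreement would persuade you that rate is irrelevant.

So start with the pipette. Deliver the milliliter into the polymer in about four seconds, or 250 µL/s, while stirring at 1000 rpm, and keep stirring on ice for 30 minutes. Since the optimum is unknown, make replicate batches this way, with one quick squirt, and with a slow drip. Keep whichever reproducibly gives the size and polydispersity index nearest those of your uncoated vesicles. If clusters remain, try S100 both below and above 2.5 mg/mL, changing nothing else, because too little polymer causes aggregation but more doesn't always help.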